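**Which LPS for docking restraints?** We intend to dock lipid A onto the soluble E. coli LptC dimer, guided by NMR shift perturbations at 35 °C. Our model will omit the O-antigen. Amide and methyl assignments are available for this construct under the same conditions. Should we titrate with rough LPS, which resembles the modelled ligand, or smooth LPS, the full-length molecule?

**Accepted answer.** Misassigned peaks are what people usually fear in restrained docking, but your assignments already match the construct and conditions.

Notice instead that you would be carrying a simplification from the computer into water. Software puts a ligand beside its site however insoluble it is. In a tube, the supposedly dispensable portion may be what disperses the ligand well enough to get there.

The O-antigen does that for LPS. Match the sample to the model and you risk having no shifts, no restraints and a false impression that the dimer doesn't bind. The record is slim, but rough LPS can show nothing with these proteins, detergent or not.

So collect the restraints with purified smooth LPS. Titrate without detergent from about 0.1 mg/mL, following intensities as you go. Some proteins suffer domain-wide signal loss at 0.2–0.5 mg/mL, probably from micelle binding, and such losses cannot define a site. If the signals survive, continue to around 0.8 mg/mL and use the small, clustered shifts, which won't saturate. To justify your trimmed model, add unlabelled protein to carbon-13-labelled smooth LPS if you can, and look for a new upfield acyl methyl signal with unchanged O-antigen signals.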